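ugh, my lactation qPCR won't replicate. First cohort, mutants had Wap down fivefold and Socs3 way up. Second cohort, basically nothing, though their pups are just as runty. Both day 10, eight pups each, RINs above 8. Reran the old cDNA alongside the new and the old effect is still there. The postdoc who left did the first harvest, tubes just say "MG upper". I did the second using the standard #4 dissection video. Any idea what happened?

My best bet is that you sampled different tissue. "MG upper" probably means the thoracic glands (#2/3), which can involute prematurely while the same dam's #4 glands show normal markers. Pup growth reflects all five pairs, so both cohorts could be right. Your rerun largely clears the qPCR itself.

1. The glands may really differ. Low Wap with high Socs3 looks like milk stasis and early involution, which is local to each gland. The mutation could affect positions differently, though how often that happens is unknown, or weak pups could be abandoning some teats. Compare genotypes at each position, using the same dams.
2. Harvest timing may have differed. If the first mutants spent longer away from their pups, stasis could explain both changes. Ask the postdoc about timing and which gland they took, and keep pups on until collection.
3. Muscle may have diluted the first mutant samples, although that explains Wap better than Socs3. Run Acta1 or Ckm and Krt18 on both cDNA sets, and check raw reference gene Cts.

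Start with that cDNA check, since muscle signal would also support a thoracic origin. If Wap stays low relative to Krt18, dilution is unlikely.

Next time, inspect all five pairs and note which teats are suckled. Take #3 and #4 separately at a fixed time of day, even if shrunken, trim muscle from #3, remove the #4 lymph node, and fix the opposite glands for H&E, pSTAT3, pSTAT5 and cleaved caspase-3. The runty pups did replicate, so if both sites look normal, cross-foster to separate a maternal defect from a pup defect.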